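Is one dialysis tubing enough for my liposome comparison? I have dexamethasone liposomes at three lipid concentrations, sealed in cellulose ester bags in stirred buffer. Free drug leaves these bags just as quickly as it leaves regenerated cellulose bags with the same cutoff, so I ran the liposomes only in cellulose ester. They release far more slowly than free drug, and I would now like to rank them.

Run all three in both tubings first, especially the one with most lipid. Materials that pass free drug equally can rank liposomes differently, because vesicles may associate with one wall and delay transfer. That would also produce your wide gap, so the gap validates nothing.

For each formulation, compare release rate, lag and drug extracted from the emptied bag, using replicates. If the order flips, or the rate ratio between tubings changes with lipid beyond scatter, the tubing is influencing your ranking. Prefer the material with short lags and little retention throughout.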